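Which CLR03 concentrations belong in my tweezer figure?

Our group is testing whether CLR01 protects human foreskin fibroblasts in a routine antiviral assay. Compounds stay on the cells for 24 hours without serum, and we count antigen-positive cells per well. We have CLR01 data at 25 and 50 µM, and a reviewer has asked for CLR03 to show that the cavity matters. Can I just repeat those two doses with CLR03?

I would add lower pairs, because those doses of CLR03 may injure your fibroblasts. Under your conditions it can reduce MTT viability above 16.7 µM, whereas CLR01 should be tolerated through 50 µM. Fewer healthy cells means fewer positive cells, so your control could appear antiviral.

That boundary is based on sparse data, and 25 µM is only suspect. Check by titrating both compounds in uninfected cells at the same density, for 24 hours without serum, including several doses from 15 to 50 µM. Measure MTT and nuclei, and set each compound's limit at a predefined level, say 90% of vehicle.

Then run both compounds at shared tolerated doses, probably 5 and 15 µM. CLR03 should resemble vehicle in total nuclei and positive cells. Lower it if both drop.

Present CLR01 doses beyond the control's limit against vehicle, with accompanying viability. If protection appears only there, tell the reviewer that cavity dependence remains untested. Don't compensate with serum, as 20% fetal calf serum abolishes CLR01's antiviral activity.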